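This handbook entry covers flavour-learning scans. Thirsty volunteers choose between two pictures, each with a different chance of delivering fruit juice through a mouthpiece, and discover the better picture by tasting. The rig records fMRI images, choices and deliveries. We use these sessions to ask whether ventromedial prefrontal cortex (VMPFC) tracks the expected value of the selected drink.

1. After every choice, before delivery, collect confidence in having chosen the better picture (50–100%). Confidence grows with value and can produce an apparent value signal.
2. Z-score confidence and chosen value within volunteer and run, so that their weights are comparable.
3. Enter both as cue modulators in one general linear model without serial orthogonalisation, so that neither gets priority.
4. Test the weights against zero and each other in an independent VMPFC mask. Only a surviving value weight supports value coding beyond confidence, although failure does not prove absence.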